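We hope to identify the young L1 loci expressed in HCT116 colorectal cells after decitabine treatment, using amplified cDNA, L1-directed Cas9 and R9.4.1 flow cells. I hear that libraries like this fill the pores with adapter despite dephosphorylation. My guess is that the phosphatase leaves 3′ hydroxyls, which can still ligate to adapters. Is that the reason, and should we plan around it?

Your explanation is the likely one, although it has not been confirmed. You should certainly plan around the effect. In these libraries, phosphatase treatment alone leaves over half the pores adapter-bound, and blocking 3′ ends clears almost all of that, whatever the mechanism.

Start with the block. Mix 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of the enzyme's 1× buffer. After two hours at 37 °C and 20 minutes at 75 °C, recover the DNA on beads into 24 µL of water. Only then dephosphorylate it and cut with your L1 guides.

Before dA-tailing and ligating, digest with 1.5 µL of Qiagen 19155 protease at 56 °C for 10 minutes, and destroy the protease at 70 °C for 15. This step is worth about fourfold in yield, and the pair about fortyfold early in the run.

Young L1 copies are so similar that you need many reads reaching their flanks. Build both steps into your decitabine and vehicle preparations.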